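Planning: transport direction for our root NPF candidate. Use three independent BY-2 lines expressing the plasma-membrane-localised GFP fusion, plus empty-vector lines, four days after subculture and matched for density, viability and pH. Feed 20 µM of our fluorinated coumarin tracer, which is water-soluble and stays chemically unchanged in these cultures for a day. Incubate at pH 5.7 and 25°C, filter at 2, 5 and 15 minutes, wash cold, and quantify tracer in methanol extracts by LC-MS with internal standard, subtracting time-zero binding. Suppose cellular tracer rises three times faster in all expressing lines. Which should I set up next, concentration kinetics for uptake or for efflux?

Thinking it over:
I'm measuring what the cells retain from an outside supply, so I need to ask whether anything besides faster entry could triple the rise. Carried-over medium could contribute, since each microlitre holds 20 pmol of tracer. But carry-over and rapid wall binding should be nearly constant across the time points, and I'm washing and subtracting time zero. Binding to the extra protein is too small: even a million copies in a cell of roughly 50 picolitres comes to about 30 nM, against 20 µM outside.

Could it be trapping? If my coumarin behaves as a weak acid, it could diffuse in at pH 5.7 and accumulate as the anion in the cytosol. Tripling that influx would take about half a pH unit of extra external acidification at the least, though, and my cultures are matched for pH. A difference in internal pH or vacuolar storage would chiefly alter the eventual plateau, with less effect on the first few minutes. Glucosylation would ordinarily worry me with a coumarin in tobacco cells, but this tracer stays unchanged for a day, nearly a hundred times my longest incubation.

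Could an exporter produce the same result? One sitting on the tonoplast could load the vacuole and raise the cellular total, but my fusion is at the plasma membrane, where export would lower accumulation. It would have to suppress some native efflux system strongly instead, and I have nothing pointing to that. An insertion effect is just as strained across three independent lines, and with age, density and viability matched, I can't find a threefold difference in biomass or leakiness either.

I'm confident enough that the protein promotes inward movement of this tracer under these conditions, so I'll set up uptake kinetics. I'll run a concentration series on both sides of 20 µM, sample within the linear part of the existing time course, and fit the rates left after subtracting the empty-vector values at each concentration.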